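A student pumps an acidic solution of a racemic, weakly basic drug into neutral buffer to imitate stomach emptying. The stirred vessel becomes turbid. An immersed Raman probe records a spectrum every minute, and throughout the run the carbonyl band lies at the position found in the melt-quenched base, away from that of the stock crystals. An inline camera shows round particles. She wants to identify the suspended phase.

**How can these observations arise?**

Neutralization supersaturates the base, which may separate as droplets. These may stay amorphous, or crystallize within their round outlines into an unreferenced polymorph whose carbonyl band coincides with the melt's. Both histories fit her data, although how often the second occurs is unknown.

**Which measurement best separates the possibilities?**

She needs a direct test of order. She should withdraw timed samples from the inlet, bulk and any deposit, note pH, and immediately examine them wet between crossed polarizers while rotating the stage. Birefringent regions indicate order. Diffraction also works. Second harmonic imaging could miss these crystals, because many racemates crystallize centrosymmetrically.

**When may she write "amorphous"?**

She may do so for samples that show no order and match the melt's broad bands throughout, including 2850–3100 cm⁻¹. Her crystal reference should average about five orientations. Suspected new forms need powder diffraction, allowing for changes on drying, and she should repeat the transfer because runs can differ.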